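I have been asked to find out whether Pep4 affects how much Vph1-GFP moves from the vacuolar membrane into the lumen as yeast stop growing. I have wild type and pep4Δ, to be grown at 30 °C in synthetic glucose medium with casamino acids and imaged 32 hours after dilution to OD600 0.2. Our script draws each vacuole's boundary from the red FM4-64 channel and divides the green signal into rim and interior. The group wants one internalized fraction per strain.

Every number will depend on that red boundary, so I need the dye to have arrived. It passes from the plasma membrane through endosomes, and the 30-minute chase that serves in log phase is far too short in early stationary phase. Wild type needs about 3 hours. The pep4Δ cells are slower still and often remain incompletely labelled then. My script could outline endosomes or the cell surface mainly in the mutant, and I would read that error as an effect of Pep4.

I therefore need a chase for each strain. The evidence for these delays is only qualitative, and longer chases are not proven to work in the mutant, so I will run a pilot.

First, I will check on our growth curves that 32 hours is early stationary phase. I will collect cell-free spent medium from each culture for the pulse, washes and chase, since fresh medium can inhibit the internalization I am measuring.

Next, I will pulse with 2 µM dye for 5 minutes, wash, and chase at 30 °C for 3, 4 and 5 hours. At each time I will score the fraction of cells with a clear rim matching the vacuole in transmitted light, and the fraction with surface or punctate signal. Each strain gets its shortest reliable chase.

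Then I will schedule backwards from hour 32, because protein turnover continues while I wait. If the mutant needs 5 hours, I will pulse it at hour 27 and wild type at hour 29. A second wild-type sample, pulsed at hour 27, will control for the longer chase.

If the mutant never labels cleanly, I will draw boundaries from transmitted light or a validated independent marker and report the incompletely labelled fraction. Vph1-GFP cannot supply its own boundary, since it enters the lumen. Only then will I calculate internalized fractions.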